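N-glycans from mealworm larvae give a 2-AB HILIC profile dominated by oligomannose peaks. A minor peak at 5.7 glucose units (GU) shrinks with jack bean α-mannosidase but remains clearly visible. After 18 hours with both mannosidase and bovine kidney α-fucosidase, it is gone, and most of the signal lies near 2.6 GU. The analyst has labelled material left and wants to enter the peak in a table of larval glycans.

**1. Does this result justify entering the peak as fucosylated?**

It does not. Kidney fucosidase can carry up to about 0.2% β-N-acetylglucosaminidase. Terminal GlcNAc shields its arm from mannosidase, and a long incubation may let the contaminant remove that shield. A glycan without fucose would then also collapse to Man1GlcNAc2 at 2.6 GU. Core fucose would not explain the original resistance, since it leaves the arms exposed.

**2. Which measurements decide the assignment?**

Digest a fresh aliquot with β-N-acetylglucosaminidase alone, beside an untreated control, and obtain the peak's mass. Movement from 5.7 to about 5.2 GU suggests Man4GlcNAc2 bearing an extra GlcNAc. The mass shows whether fucose is present too, since fucose contributes 146.06 Da and GlcNAc contributes 203.08 Da. Meanwhile, write "fucosylation not established" and use the undigested area.

**3. How could the analyst confirm that the enzyme was responsible?**

Contamination is a likely explanation that lacks direct testing. Incubate this lot with a fucose-free, GlcNAc-terminated standard for 18 hours, matching the dose and substrate amount. Any GlcNAc loss exposes the side activity.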